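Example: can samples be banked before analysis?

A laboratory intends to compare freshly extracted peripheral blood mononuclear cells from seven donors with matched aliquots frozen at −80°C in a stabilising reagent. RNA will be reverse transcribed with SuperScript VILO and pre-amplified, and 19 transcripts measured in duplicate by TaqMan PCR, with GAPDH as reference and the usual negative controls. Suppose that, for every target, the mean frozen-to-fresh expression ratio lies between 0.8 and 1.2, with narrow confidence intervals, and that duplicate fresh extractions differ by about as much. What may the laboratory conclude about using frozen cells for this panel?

The comparison is paired, so differences between donors do not obscure the effect of storage. The confidence intervals are narrow, which means the result is positive evidence of agreement and not merely a failure to detect a difference. A ratio between 0.8 and 1.2 corresponds to about a third of a PCR cycle or less, and extracting the same fresh sample twice produces about as much variation.

Every value is expressed relative to GAPDH, so it is natural to ask whether freezing affects GAPDH itself. If storage halved GAPDH while sparing the targets, all 19 ratios would rise to about two, which is not what is seen. For a change in GAPDH to be hidden, all 19 targets would have to change in the same direction by nearly the same factor. The realistic way for that to happen is a general loss of RNA or of reverse transcription efficiency, and that is exactly what a reference gene is there to correct. The laboratory will report GAPDH-normalised values from its banked samples too, so a shared loss of this kind would leave its results unchanged. The choice of reference therefore does not undermine the comparison.

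Pre-amplification is likewise applied to both sets of samples, so any consistent preference for particular targets cancels in the frozen-to-fresh ratio.

The laboratory may conclude that cells frozen at −80°C in this reagent, for the storage period tested, give GAPDH-normalised expression of these 19 transcripts equivalent to that of fresh cells, with average differences within about 20% and comparable to ordinary extraction variability. It can bank samples for this panel and analyse them later with the same workflow.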